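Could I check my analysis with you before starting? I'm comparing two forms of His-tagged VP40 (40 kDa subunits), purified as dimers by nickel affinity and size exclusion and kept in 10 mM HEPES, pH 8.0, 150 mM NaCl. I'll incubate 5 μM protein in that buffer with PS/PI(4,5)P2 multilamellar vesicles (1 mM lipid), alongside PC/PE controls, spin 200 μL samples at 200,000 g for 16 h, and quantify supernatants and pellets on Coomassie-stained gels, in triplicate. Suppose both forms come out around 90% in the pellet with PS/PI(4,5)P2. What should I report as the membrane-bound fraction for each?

Pelleting measures binding only if vesicles sediment while free protein stays up, so would your dimer stay up? At 80 kDa it should be roughly 4–5 S, which means about 3 mm per hour at 200,000 g. Over 16 h that is around 5 cm, and your sample is only millimetres deep. Even perfectly soluble, unbound VP40 will largely pellet.

So you can't report a bound fraction for either form from that 90%. I'd expect the PC/PE controls to look similar, leaving nothing useful after subtraction. Multilamellar vesicles pellet easily, so try roughly 50,000 g for 20–30 minutes, and confirm that each form stays in the supernatant without lipid.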